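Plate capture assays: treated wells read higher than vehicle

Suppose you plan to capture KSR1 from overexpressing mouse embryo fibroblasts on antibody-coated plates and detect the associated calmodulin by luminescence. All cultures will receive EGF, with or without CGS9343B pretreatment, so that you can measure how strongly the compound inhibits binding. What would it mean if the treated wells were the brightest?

A reading taken after EGF reflects both how much complex the cells started with and how much the stimulus removed. In immunoprecipitates from these cells, EGF eliminates nearly all recovered calmodulin in about a minute. CGS9343B prevents the loss while leaving resting binding alone, so a stimulated-only comparison looks like enhanced binding. Check whether your plate format is reporting the same behavior.

1. Put 1 mM calcium in the lysis buffer and every wash. EGTA at 1 mM abolishes the interaction.
2. Starve cultures for 16 hours with vehicle or 40 μM drug.
3. Harvest each group both unstimulated and after 10 minutes of 100 ng/ml EGF. Put all four lysates on one plate with IgG control wells, and perform at least three independent experiments.
4. Divide calmodulin signal by captured KSR1, set unstimulated vehicle to 1, and subtract each group's unstimulated value from its stimulated value.

If the baselines match and the change is near −1 for vehicle but near 0 for drug, keep the bright wells and report that the compound prevents EGF-induced loss.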